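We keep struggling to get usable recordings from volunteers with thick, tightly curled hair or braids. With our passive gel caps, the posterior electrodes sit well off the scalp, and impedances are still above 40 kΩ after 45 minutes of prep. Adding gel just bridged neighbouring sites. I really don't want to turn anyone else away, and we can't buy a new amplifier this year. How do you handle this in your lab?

The most useful change is to arrange the hair before the cap goes on, since gel can't reliably span that gap. With the volunteer's agreement, mark the electrode positions and make flat cornrows or twists between them, leaving bare partings under the posterior sites. Allow 30 to 60 paid minutes, ideally with a stylist experienced in textured hair.

Ask people to arrive with clean, dry hair without oils or leave-in products. For existing braids, use the partings or book between installations. Measure over the hair, and hold the back of the cap down with elastic net bandage. At each site, expose the scalp, rub gently with abrasive gel, and use a little thick paste such as Ten20, if your holders allow, because it spreads less.

If electrodes still don't reach, attach individual cup electrodes along the partings, matching the cap's electrode metal and noting their positions. Sevo clips were designed to hold electrodes between cornrows and are also worth trying. Neither should need a new amplifier, but check your connectors.

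Prepare ground, reference and your key channels first, and stop after about 30 minutes. A stable 20 kΩ is often usable with a modern amplifier, so judge the live signal and interpolate isolated bad channels. Have conditioner, a wide-toothed comb and somewhere to rinse ready afterwards.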